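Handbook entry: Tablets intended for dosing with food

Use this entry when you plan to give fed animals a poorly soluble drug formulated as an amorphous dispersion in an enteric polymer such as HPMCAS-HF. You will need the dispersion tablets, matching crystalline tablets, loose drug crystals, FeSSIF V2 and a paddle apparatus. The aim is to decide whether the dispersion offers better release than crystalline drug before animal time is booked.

1. Prepare medium at pH 5.0 and 5.8. Some dispersions supersaturate at the standard 5.8 but lose that advantage at 5.0–5.5, within the reported intestinal range of fed cynomolgus monkeys.
2. Stir excess crystals in each medium for 48 hours at 37 °C, ultracentrifuge and assay. This gives the reference solubility, Cs.
3. Load about twice Cs, so that supersaturation can show.
4. Run both products at 37 °C and 75 rpm, because faster paddles can conceal slow release from gelling tablets. Compare the rate and plateau of S = C/Cs, where C is dissolved concentration.
5. If the dispersion alone falls off, add pH 5.5 and 6.0 to locate its threshold, and inspect the residue for crystals. Prioritize fed/fasted dosing with matched dosage forms, since this screen is not a validated forecast of exposure.
6. Otherwise, test prolonged gastric exposure with gentle stirring, as a meal might keep tablets in the stomach.
7. If testing is impossible, record fed exposure as unknown and dose the animals fasted.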